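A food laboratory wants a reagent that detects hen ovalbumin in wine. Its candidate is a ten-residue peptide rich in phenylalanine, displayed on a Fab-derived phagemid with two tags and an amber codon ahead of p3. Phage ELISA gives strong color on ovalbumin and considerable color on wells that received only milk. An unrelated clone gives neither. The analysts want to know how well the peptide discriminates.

Begin with what touches the well: a virion, a linker and a peptide. Background can come from the vector alone, the peptide alone, or the peptide and linker acting together.

The unrelated clone argues against the first source. It lacks the candidate peptide, so it should be clean under either of the others. Changing blockers leaves the fusion intact and cannot separate them either. Yet only stickiness belonging to the peptide would follow it into a synthetic reagent.

It follows that the linker must vary while the peptide stays fixed. Use inverse PCR to remove the tags and amber codon, leaving signal peptide, candidate, three alanines and p3. Equalize virion concentrations, then titrate old and new phage on ovalbumin and milk-only wells, with peptide-free phage from each vector.

If background falls and ovalbumin binding survives, the original fusion understated selectivity, and the candidate stays. If background survives, examine binding to milk components or plastic. Extend the spacer only if ovalbumin binding disappears.

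This reasoning identifies no molecular mechanism, and the effect is documented for just one peptide. Confirm discrimination with synthetic peptide on the final assay support.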